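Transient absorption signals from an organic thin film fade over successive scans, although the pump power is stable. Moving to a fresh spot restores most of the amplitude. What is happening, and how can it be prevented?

The pump is most likely photodegrading the illuminated spot, usually by photo-oxidation if air is present. Recovery at a fresh position shows that the loss is mainly local.

To check, block the pump for ten minutes and remeasure the same spot. A persistent loss, especially with weaker ground-state absorption, means permanent damage. Recovery suggests heat or long-lived triplets or charges accumulating, while added scatter or shifted bands suggest melting or recrystallisation.

I would make these changes in order:

- Exclude oxygen by measuring under vacuum or nitrogen, or seal the film under a coverslip in a glovebox with epoxy around the edge.
- Lower the fluence, starting near 10 µJ/cm² if the signal allows, and check that halving it leaves the kinetics unchanged.
- Raster the sample, or move it by several beam diameters between scans, to spread the dose.
- If the fading is reversible, reduce the repetition rate and use a sapphire substrate to remove heat.
- If it also fades with only the probe on, attenuate the probe and filter out unused ultraviolet and residual fundamental before the sample.

Save scans separately and randomise the delay order so that fading cannot masquerade as a decay. For existing data, compare the normalised first and last scans, and average only those recorded before the shape changes or the amplitude drops by about 5 to 10%.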